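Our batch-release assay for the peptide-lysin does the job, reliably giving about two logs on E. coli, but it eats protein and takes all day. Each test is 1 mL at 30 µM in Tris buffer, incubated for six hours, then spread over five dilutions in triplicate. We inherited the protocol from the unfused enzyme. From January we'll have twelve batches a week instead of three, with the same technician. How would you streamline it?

I'd move it to 100 µL in a 96-well plate and replace spreading with spotting. That cuts protein use tenfold and removes most of the plating. Then shorten the incubation, since peptide fusions often kill much faster than their parent enzymes and the six hours may be unnecessary.

The parent's buffer may not suit the fusion either, and another could save time and protein. Unless your release specification fixes it, compare 20 mM Tris and HEPES, each at pH 7.4 and 8.0, at one, three and six hours with matched untreated controls. Switch only if killing is clearly faster and the controls stay steady.

To find the settings, test a good batch in your chosen buffer at 3, 10 and 30 µM, sampling at 30 minutes and one, two and six hours alongside untreated cells. Keep the temperature and cell density unchanged. Choose the earliest convenient time that reliably gives about two logs, at a dose where less enzyme gives clearly less killing, because a saturating dose lets weak batches pass. If it really needs six hours, keep them, as the waiting takes little labour.

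Run the twelve batches in two sessions of six, each with duplicate reactions, a buffer control and a single-use aliquot of a frozen reference batch. Use sealed, low-binding polypropylene plates to limit evaporation and adsorption. Make tenfold dilutions with a multichannel, 20 µL into 180 µL of PBS, changing tips at each step. Check once that this stops the killing by adding fresh cells to enzyme already diluted in PBS.

Spot 10 µL of each dilution onto well-dried square plates and count spots with roughly 5 to 30 colonies. You should need about six plates a week instead of 180. Growing them overnight at 30 °C keeps colonies separate, and tilting the plates to run the drops into tracks lets you count more. If counting is still the bottleneck, regrowth time in a plate reader can replace it, but needs calibration because injured cells recover slowly.

Before January, run both methods on six to ten batches, plus half-strength and heat-damaged samples, to confirm that the new one detects poor material at least as well. Use those results to set release limits against the reference.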